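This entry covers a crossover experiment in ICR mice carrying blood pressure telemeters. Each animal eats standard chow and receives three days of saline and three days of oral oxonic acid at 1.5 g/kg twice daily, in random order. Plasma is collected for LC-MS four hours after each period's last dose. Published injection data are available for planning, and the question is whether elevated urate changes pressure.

1. Budget for a treated-to-saline urate ratio near one. Injection data suggest a large rise, but this gavage schedule appears to block uricase incompletely. Pairing animals cannot rescue a comparison with no difference in exposure.
2. Run a pilot before implanting, with bleeds at one, two, four and eight hours. Findings are sparse and inconsistent across laboratories, and one bleed could miss an early peak.
3. If urate stays flat, try 1.5 g/kg inosine with every dose. Expect only around 120 µM, the bottom of the normal human range.
4. When using inosine, include saline, inhibitor, inosine and combination periods. Comparing the combination with inhibitor addresses urate, while inosine alone checks the precursor's own actions.
5. Weigh the alternative carefully. Oral potassium oxonate alone, at 250 mg/kg daily for a week, can elevate urate in Kunming mice, but the accompanying kidney injury could carry into later periods.
6. Measure urate before each switch, because it takes one to three days to drift back toward baseline after the combination.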